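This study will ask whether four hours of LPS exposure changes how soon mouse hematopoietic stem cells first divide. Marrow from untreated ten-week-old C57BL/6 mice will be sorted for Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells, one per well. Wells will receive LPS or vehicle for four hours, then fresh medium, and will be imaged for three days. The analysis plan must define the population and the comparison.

**Population.** All wells confirmed to hold one sorted cell before treatment will be analysed, and the CD201⁺ sort gate will be retained.

**Rationale.** Requiring CD201 misleads when marrow is stained four hours after the animal receives LPS. By then the marker has fallen within the conventional stem cell gate, so a lower CD201⁺ count need not mean fewer stem cells. Here, the donors are untreated and the cells first meet LPS after sorting. Nothing the stimulus does to CD201 can alter which cells were selected, and cells are subsequently followed by well position. CD201 therefore serves its usual purpose of enriching engrafting stem cells. Because it favours lymphoid-biased cells and discards myeloid-biased ones, results will be described as applying to the CD201⁺ population.

**Comparison.** Each donor's wells will be randomly divided between LPS and vehicle. We will record time to first division, with deaths and undivided cells tallied separately. The cumulative fraction divided will be compared between treatments within each donor, using the mouse as the biological replicate.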